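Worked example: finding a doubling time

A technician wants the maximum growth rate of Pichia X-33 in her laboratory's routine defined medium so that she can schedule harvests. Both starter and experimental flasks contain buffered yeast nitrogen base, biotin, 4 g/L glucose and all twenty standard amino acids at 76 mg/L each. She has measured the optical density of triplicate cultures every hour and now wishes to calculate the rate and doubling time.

X-33 gives misleadingly low rates when histidine is missing or runs out, because its His4 enzyme is defective (C557G). Here both stages contain 76 mg/L, well above the 20–30 mg/L needed for the expected 2 g/L of dry cells. The ordinary calculation therefore applies. Fit ln(OD) against time over each exponential phase, average the slopes to obtain µ, and calculate the doubling time as ln(2)/µ. A wild-type reference would call for Y-11430 (CBS7435), since X-33 carries over 70 other GS115 mutations, but her schedule concerns X-33 itself.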